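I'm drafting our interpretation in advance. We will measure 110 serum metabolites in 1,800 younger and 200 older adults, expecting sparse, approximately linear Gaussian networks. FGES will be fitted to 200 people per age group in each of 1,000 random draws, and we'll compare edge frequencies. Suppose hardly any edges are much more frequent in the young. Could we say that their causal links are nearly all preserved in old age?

That would be a claim of no difference, made after withholding most of the data able to show one. Whenever a large sample is pared down to match a small one, spurious contrasts due to its greater power fade, and so do real ones. A quiet result can't tell you which kind you removed.

An edge's young-minus-old score can never exceed its frequency in the young. If 200 people are too few to recover it regularly, it will score low even when it has vanished entirely in the old. Your design therefore leans toward apparent preservation, and you could say only that few losses were detectable at that size.

To look properly for links confined to the young, bootstrap them at 1,800 and the older adults at 200, both with replacement, then subtract the older frequency. Some weak shared links will creep in, but in networks of this sort the recovered signal is usually worth more. Simulate pairs with your sizes and plausible effects to set a cutoff and see what you could still miss. For links confined to the old, matching is appropriate: take their bootstrap frequency minus that from repeated subsamples of 200 young adults, drawn without replacement. That generally gives an equal or better area under the ROC curve.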